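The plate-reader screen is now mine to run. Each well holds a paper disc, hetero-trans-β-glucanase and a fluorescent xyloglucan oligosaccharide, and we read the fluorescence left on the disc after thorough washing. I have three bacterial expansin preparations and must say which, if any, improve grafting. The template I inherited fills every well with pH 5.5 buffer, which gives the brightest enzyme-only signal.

A quick run of that template could label helpful expansins as useless. Their benefit can fade out at the enzyme's optimum, whichever label reports the product. I'll rearrange the plates into blocks at pH 4.5, 5.5, 6.0 and 6.8, each containing triplicates of every preparation, matched-buffer controls and inactivated-enzyme blanks. I'll stop during linear incorporation and read all washed discs in one buffer. Within each block, I'll compare blank-corrected signals by both ratio and difference. Little is known beyond EXLX1, so each candidate gets the full range before I reject it.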